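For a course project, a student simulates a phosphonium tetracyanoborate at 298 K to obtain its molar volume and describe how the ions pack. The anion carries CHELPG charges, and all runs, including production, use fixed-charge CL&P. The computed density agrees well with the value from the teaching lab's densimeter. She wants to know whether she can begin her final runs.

**When do these charges cause trouble?**

They can fail after Drude polarizability is added, making the anions aggregate and diffusion severalfold slower. That calls for atomic dipole moment corrected Hirshfeld charges, with Lennard-Jones scaling restricted to cation–anion pairs.

**Does that apply to her project?**

No. Her model has fixed charges throughout, so there are no induced dipoles to trigger that failure.

**What should she do next?**

She should keep CHELPG and run production at constant pressure. Dividing molar mass by mean density gives the molar volume, and radial distribution functions describe the packing.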